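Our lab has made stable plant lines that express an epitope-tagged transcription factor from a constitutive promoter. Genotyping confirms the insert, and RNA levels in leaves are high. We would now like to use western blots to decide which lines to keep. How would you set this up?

Start by finding where and when the native gene is most active, using an expression atlas or qPCR of wild-type organs. Blot that tissue alongside leaves and nontransgenic controls, since native expression is only a first guide. Then screen every line, at matching age, wherever detection is reliable. Leaves alone can mislead, because they may destroy a factor that accumulates elsewhere. Follow up blanks by incubating the line's leaf protoplasts with 50 µM MG132 or DMSO for zero, two and four hours. Signal only with the inhibitor points to the proteasome.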